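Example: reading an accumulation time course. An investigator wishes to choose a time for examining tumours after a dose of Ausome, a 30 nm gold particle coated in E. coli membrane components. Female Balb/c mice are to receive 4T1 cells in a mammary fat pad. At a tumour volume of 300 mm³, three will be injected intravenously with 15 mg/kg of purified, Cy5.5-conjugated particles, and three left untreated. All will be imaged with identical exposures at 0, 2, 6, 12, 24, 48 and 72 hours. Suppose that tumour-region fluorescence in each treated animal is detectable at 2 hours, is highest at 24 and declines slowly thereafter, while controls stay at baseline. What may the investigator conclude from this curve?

The camera detects Cy5.5, so the curve describes the particles only to the extent that the dye stays with them. For free dye to mislead the investigator about timing, it would have to supply much of the tumour signal and keep building up for a day. Here the dye is covalently attached and the particles have been purified. Any small residue of free dye would distribute quickly and contribute most in the first few hours. A rise over 24 hours followed by a slow decline is instead what one expects of 30 nm particles passing through leaky tumour vessels and being retained in poorly drained tissue. Gradual breakdown of the labelled coat may contribute to the late decline, but that would have little bearing on the choice of sampling time.

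The flat controls and the baseline images exclude autofluorescence as the source of the rise, while identical exposures make the time points comparable. Three treated mice are few, but each was followed throughout and each gave the same pattern, which is enough for scheduling an experiment.

The investigator may conclude that labelled Ausome reaches the tumour region within 2 hours, accumulates over about a day and gives a signal that persists for days. The exact maximum lies somewhere between the 12- and 48-hour images, and 24 hours after injection is the sensible time to examine the tumours.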